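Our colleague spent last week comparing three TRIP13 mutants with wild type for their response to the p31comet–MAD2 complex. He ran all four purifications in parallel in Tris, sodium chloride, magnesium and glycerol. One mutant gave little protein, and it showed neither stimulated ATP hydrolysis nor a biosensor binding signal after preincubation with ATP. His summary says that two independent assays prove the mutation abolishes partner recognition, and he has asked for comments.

The assays used the same preparation, so both could reflect how it was made. For now, the supported statement is that the mutant did not bind when purified without nucleotide. That omission can affect AAA-ATPase variants unequally, and the effects can outlast a short ATP preincubation.

The essential revision is a paired purification of all four proteins. He should divide the harvested cells, carry one share from lysis to the final column in 1 mM ADP, and carry the other through matching buffers without it. The unremarkable mutants belong in this repeat because they may have concealed defects. If ADP improves the poor yield, that is a further warning.

Concentrations should come from a dye assay, and all reactions need equal ADP; diluting fiftyfold leaves 20 µM to match. He should report unstimulated and partner-saturated specific activities with their ratio, and examine binding and release with ATP equal in sample and running buffer. Each condition needs its own wild type and independent repeats.

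Binding by either preparation would overturn his claim. The effect's generality beyond one enzyme is unknown, so a small pilot is sensible.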